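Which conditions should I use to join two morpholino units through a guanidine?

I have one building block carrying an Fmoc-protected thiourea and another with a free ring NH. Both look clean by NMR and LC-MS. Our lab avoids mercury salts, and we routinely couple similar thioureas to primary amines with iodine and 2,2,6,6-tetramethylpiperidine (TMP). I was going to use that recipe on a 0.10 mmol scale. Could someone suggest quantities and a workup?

Best answer: Keep the iodine, but change the base to N-ethylmorpholine (NEM), and use plenty.

Iodine and base turn your thiourea into a carbodiimide. TMP serves well with primary amines, but it is a secondary amine, and despite its bulk it competes with a morpholino NH for that intermediate. Expect TMP adducts as your major side products. NEM is tertiary and cannot give a stable guanidine adduct. A large excess raises the yield and leaves Fmoc intact.

As a starting point, dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane. Add 30 mg of iodine (0.12 mmol), then 127–253 µL of NEM (1–2 mmol), and finally 0.10 mmol of thiourea. Stir at room temperature until the thiourea is gone, sampling at 15, 30 and 60 minutes. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

Confirm a neutral mass of thiourea + amine − 33.99 Da, because losing starting material does not prove coupling. Experience covers only thymine and adenine monomers, so try others on a small scale first.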